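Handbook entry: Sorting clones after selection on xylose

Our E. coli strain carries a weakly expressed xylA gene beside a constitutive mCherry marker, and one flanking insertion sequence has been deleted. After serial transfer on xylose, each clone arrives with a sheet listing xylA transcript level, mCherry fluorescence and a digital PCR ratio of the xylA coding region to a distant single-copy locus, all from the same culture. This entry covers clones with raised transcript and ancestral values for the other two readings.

1. Check what was counted. Selection can amplify a gene without its neighboring marker, even after repeat deletion, so an unchanged marker alone can mislead. Here the PCR counts xylA itself, which settles that concern.
2. Record these clones as single copy. No further dosage assay is needed, because the copy number and raised expression come from the same culture.
3. Sequence the promoter as usual, and rebuild any change in the ancestor to show that it raises expression.
4. Leave clones with ancestral promoters unassigned, since the cause may lie further upstream or act in trans.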